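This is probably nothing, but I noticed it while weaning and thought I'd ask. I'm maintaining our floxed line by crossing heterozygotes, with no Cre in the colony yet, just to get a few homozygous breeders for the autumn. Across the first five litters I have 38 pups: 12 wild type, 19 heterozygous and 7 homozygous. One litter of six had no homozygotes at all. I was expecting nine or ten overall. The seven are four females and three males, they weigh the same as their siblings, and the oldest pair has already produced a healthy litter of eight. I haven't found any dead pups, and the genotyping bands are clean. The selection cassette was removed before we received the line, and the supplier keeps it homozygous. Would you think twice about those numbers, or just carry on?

I'd just carry on. You expected 9.5 homozygotes and got seven, which is well within chance. A chi-square test against 1:2:1 gives about 1.3, with a p value near 0.5, so a perfectly normal cross would stray at least this far about half the time. A litter of six will also have no homozygotes about 18% of the time, so seeing one among five litters is unremarkable.

Your other observations are more informative than the ratio anyway. You have both sexes at normal weights, a pair has produced a healthy litter, and the supplier maintains the line homozygous. The selection cassette, which is the usual reason for a floxed allele misbehaving, is already gone.

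For the autumn, breed homozygote to homozygote and retire the heterozygous crosses unless you need them for something else. If both parents of that litter of eight are homozygous, all the pups will be too, so you may already have most of your breeders. Aim to have them about two to four months old when you need them, and confirm their genotypes as you set them up. It's also worth saving a little heterozygous and wild-type DNA now, as you'll want those PCR controls once the Cre arrives.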